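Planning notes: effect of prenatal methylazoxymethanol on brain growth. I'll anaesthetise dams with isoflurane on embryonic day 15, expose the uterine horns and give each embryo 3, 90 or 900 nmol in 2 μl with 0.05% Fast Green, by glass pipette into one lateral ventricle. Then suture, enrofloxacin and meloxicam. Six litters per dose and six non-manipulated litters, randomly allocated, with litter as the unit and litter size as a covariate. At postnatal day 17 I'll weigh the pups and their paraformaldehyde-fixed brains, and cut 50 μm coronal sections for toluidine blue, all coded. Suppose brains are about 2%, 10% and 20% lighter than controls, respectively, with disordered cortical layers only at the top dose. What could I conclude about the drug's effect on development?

Let's start with what separates our groups. The treated litters get anaesthesia, surgery, medication, a brain puncture and 2 μl of dyed fluid, while the controls get none of these. Those steps could slow growth or disturb the cortex, so we have to ask how much of the deficit they could explain.

Our lowest dose tells us, because those animals undergo the whole procedure and their brains are only about 2% lighter, with normal layers. Unless a little drug somehow offsets surgical injury, the procedure costs roughly that much at most. It would need to cost five to ten times more to explain the other groups, and the volume and handling are identical. A vehicle group would help us interpret the 2%, but the larger effects don't depend on having one.

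One thing that does rise with dose is solute concentration. Our top dose is 450 mM, so could osmotic injury contribute? A transient insult is possible, but this small molecule should disperse quickly, and we already see a 10% deficit at just 45 mM. Methylazoxymethanol also methylates DNA and kills dividing neural precursors, which readily explains both reduced growth and disturbed layering at this age. Osmotic injury is unlikely to be the main cause.

We should also ask whether the pups are simply smaller overall, since drug can escape the ventricle. Our body weights will address that. A proportional fall would change how brain-selective we call the effect, although the drug would still be responsible.

So we can conclude that prenatal intraventricular methylazoxymethanol reduces brain growth in a dose-dependent way, by about 10% at 90 nmol and 20% at 900 nmol, with cortical disorganisation detectable at the top dose. We should leave the 2% at 3 nmol unattributed, and describe precursor loss as the likely mechanism, since we haven't measured it.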